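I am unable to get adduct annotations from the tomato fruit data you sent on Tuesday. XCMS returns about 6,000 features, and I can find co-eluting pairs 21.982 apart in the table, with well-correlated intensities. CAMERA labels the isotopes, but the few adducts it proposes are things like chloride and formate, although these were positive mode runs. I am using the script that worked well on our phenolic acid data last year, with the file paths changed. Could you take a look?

My bet is that the script is still set to negative mode from the phenolic acid work. Chloride and formate are negative mode adducts, while your 21.982 spacing fits [M+Na]+ and [M+H]+. Isotope labelling works in either polarity.

Set polarity = "positive" in both xsAnnotate() and findAdducts(), or in annotate() if you use the wrapper. If the script supplies a rules table, remove it or load the positive one, because custom rules override the defaults. Rerun from xsAnnotate() onward, with no need to repeat peak picking.

Then check one of your pairs. If it is still unlabelled, see whether both ions share a pcgroup, since CAMERA only looks within groups. If they don't, try lowering cor_eic_th in groupCorr() from 0.75 to 0.6, or raising perfwhm in groupFWHM().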